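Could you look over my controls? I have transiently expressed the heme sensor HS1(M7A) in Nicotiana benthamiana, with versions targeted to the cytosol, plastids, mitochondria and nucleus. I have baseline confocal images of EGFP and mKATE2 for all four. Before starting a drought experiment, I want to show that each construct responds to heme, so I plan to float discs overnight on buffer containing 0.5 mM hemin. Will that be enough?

I would change the control. Hemin without surfactant can leave even the cytosolic ratio unchanged, probably because little enters the cells, so you could discard working constructs. Make the leaf alter its own heme instead.

1. Float age-matched discs on 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA), a heme precursor, in 20 mM Tris, pH 7.4, for about 24 hours in darkness.
2. Give other discs 0, 125, 250 and 500 µM gabaculine for 24 hours to inhibit ALA synthesis.
3. Divide summed EGFP by summed mKATE2 in each region, and compare with the mock for that sensor and compartment.

Heme quenches EGFP, so expect ALA to lower the ratio and gabaculine to raise it in the cytosol, plastids and mitochondria. Nuclei barely respond, so do not validate there. Accept a construct when it moves both ways and its baseline is independent of expression level. Try HS1 too, as it often responds more clearly.

Results differ between labs, so keep some hemin discs beside the ALA series to check this in your plants.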